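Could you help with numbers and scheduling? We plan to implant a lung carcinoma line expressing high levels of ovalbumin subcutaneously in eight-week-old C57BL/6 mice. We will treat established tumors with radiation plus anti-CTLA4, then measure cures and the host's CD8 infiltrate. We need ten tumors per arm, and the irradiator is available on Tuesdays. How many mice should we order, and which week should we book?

Both answers depend on the fact that the response you hope to strengthen starts work on the day of implantation. A host that readily recognises a graft can stall or clear it before an experiment begins. With ovalbumin as the target, I suspect early CD8 attack would leave your arms underfilled and the remaining tumors ready on different dates. Extra mice would fix only the numbers.

In a strongly antigenic pancreatic model, a single 200 µg intraperitoneal dose of depleting anti-CD8 at inoculation can give every mouse a tumor. The cells return by about three weeks, infiltrate heavily and express exhaustion markers, probably because antigen outlasts the antibody.

Your line may differ, so pilot that dose against an isotype control and compare take, growth and infiltration. Confirm depletion in blood within a few days, and follow recovery weekly. If the controls establish reliably, omit depletion. Otherwise, base your order on the pilot's take rates and book a Tuesday about three weeks after implantation, delaying within humane limits if counts lag.

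Budget also for undepleted mice given identical therapy. Briefly interrupting the implantation response can prevent cures by your combination, and starting it three weeks after anti-CD8 has not been tested. Compare responses, and stain both groups' tumor-specific CD8 cells for the residency marker CD103.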